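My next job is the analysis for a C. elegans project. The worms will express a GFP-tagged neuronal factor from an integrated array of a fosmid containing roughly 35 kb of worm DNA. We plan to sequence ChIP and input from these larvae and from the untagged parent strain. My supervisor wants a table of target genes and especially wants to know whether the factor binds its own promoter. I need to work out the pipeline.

The promoter my supervisor cares about will be on the fosmid, whose reads will map onto the native locus. A fosmid is a large genomic transgene, much like a BAC, and in flies with BAC-borne Atf3::GFP the source interval takes about a quarter of the calls even after input and a BAC-free control are subtracted. That isn't established for worm fosmids, but it means I can't lean on subtraction alone.

I'll start by getting both ends of the insert and counting the peaks between them. My baseline is N × L/G, meaning total peaks times insert length over mappable genome size. Real sites bunch together, so I'll also count an insert-length window on each side.

If the insert stands well above both comparisons, its peaks go into a holding file. Peaks elsewhere with no sequence in common with the construct go forward normally.

My first try at understanding an excess will be to call peaks again, comparing ChIP/input ratios between strains. Copy number is the likely culprit, since c-fold more DNA leaves c × (ChIP − input) after subtraction, whereas a ratio cancels c. More efficient pull-down of the array would survive that, so I'll look at whether the cluster goes away while known sites stay.

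To release peaks from the holding file, I'll build a motif from outside peaks only and scan the held ones. I'll also scan random peak-sized windows in the insert, because a match means little if most windows have one. The table will state which peaks were released and which stayed out.

The promoter matters too much to rest on a motif. If it sits in a pile-up, I'll request ChIP-qPCR with a native antibody or endogenous tag in worms without the array, and report self-binding only if that is positive. If the count shows no excess, I'll keep the interval's calls and flag them as lying within the fosmid.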